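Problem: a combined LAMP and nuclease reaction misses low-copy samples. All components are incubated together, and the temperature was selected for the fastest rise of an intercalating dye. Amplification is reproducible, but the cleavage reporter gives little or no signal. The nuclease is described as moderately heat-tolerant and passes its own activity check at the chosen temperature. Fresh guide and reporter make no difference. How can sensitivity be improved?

The likely cause is excessive incubation temperature. Dyes track DNA yield, whereas detection needs only modest amplification and a nuclease that keeps cleaving reporters. A complete reaction can fail where the isolated enzyme works.

Starting at the nuclease's stand-alone limit, descend in 2 °C increments, continuing below LAMP's customary range. For SfaTnpB, cover 54 to 42 °C. Use around 1,000 target copies and assess only reporter signal over matched template-free reactions. Visible gel product is unnecessary.

Next, measure cleavage triggered by a fixed quantity of heat-inactivated amplicon, adding primers and polymerase separately and together. Where they inhibit, try two thirds less primer and 30% less polymerase and other LAMP reagents, leaving the detection components unchanged.

Retest the cooler settings on serial template dilutions. Select the lowest reproducible detection limit at a fixed time with clean controls, then verify real samples and near relatives by qPCR.

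For SfaTnpB with Bst 3.0, 46–48 °C is the likely optimum. Other pairs need their own scan, and these figures exclude thermophilic nucleases and two-step formats.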